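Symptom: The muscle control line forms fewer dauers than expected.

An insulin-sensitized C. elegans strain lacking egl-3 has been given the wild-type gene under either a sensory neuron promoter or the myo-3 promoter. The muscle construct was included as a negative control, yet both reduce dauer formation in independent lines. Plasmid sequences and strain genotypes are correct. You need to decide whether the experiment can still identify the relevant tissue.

Likely cause: The rescue may be real. A convertase can sometimes act from tissue that makes no detectable substrate, possibly by being released. In this assay, muscle can help partially and intestine can rival or outdo neurons. Rebuilding the control until it fails could hide that behavior.

Remedy:

1. Use array-negative siblings as the negative control, and add an intestinal line.
2. Compare transgene expression before ranking the lines, and retest at single copy.
3. Look for promoter leakage by driving the membrane-bound insulin receptor in its own mutant. Expect dauer rescue from intestine and none from muscle.
4. Delete the proposed substrate genes. Persistent rescue points to other targets.
5. Most importantly, knock out native egl-3 in neurons and in intestine within the sensitized strain. A rise in dauers identifies a normally needed source, which no rescue line can establish.

Limits: Action at a distance is sparsely documented, and reports conflict for reasons still unclear. For other phenotypes, EGL-3 works fully from specific neurons and fails from intestine or other neurons. Repeat the tissue comparison whenever you change readouts.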